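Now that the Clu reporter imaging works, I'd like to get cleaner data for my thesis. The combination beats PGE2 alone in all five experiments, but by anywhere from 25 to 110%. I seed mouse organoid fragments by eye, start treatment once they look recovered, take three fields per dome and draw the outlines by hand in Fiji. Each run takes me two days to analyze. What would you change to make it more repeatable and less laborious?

I'd standardize the starting cultures first, since density and recovery state probably drive much of the spread, then automate the analysis. Five wins out of five is already encouraging.

- Count fragments in a 10 µL drop and seed about 100 to 150 per 20 µL dome from one master mix. Keep the matrix lot and passage range consistent.
- Start treatment at a fixed, early time, such as 24 hours after seeding, with age-matched controls. In small intestinal organoids, YAP activity fades after roughly three days, so waiting for recovery can shrink the boost if your compound works by sustaining it. Compare day 1 and day 3 starts once, with equal exposures, to check.
- Use single-use drug aliquots and three or four domes per condition. Fill the edge wells with PBS.
- Image whole domes with a tiled 4x or 5x z-stack at fixed, nonsaturating exposure. If tiling isn't available, use preset positions.
- Batch the analysis with a Fiji macro that projects, segments and measures background-subtracted reporter intensity per organoid. Segment on brightfield or a counterstain, because using Clu would miss dim organoids. If thresholding struggles, try ilastik, or Cellpose for touching organoids.

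Your hand-drawn outlines make a ready validation set, so check the pipeline against them, freeze the settings and rerun all five experiments. After that, you should only need to skim the overlays.

For the thesis, plot paired results and test log-transformed values with each experiment as one replicate. Check the raw PGE2 values too, as a variable denominator can exaggerate the spread.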